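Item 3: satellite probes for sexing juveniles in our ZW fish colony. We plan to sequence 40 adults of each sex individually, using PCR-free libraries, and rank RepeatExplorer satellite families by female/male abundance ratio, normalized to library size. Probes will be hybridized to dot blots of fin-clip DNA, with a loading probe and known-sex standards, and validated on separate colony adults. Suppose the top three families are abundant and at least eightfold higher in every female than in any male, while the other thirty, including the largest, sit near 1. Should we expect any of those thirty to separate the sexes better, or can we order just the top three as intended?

A dot blot reports the total amount of hybridizing sequence per unit of DNA, which is close to what your ranking measures. A family with a ratio near 1 should give similar spots in both sexes however large it is, so the largest offers brightness without discrimination. One of the thirty could conceal a W-specific variant, but exploiting it would require separate discovery and a more selective probe, with little to gain over three abundant families that already separate all eighty fish.

The processing is unlikely to have manufactured that contrast or hidden a better one. PCR-free libraries avoid most amplification bias, and individual sequencing rules out one unusual female dominating a pool. Normalizing to library size can shift ratios slightly if the W and Z differ in size, but it shifts all families together and cannot produce an eightfold gap. The thirty families near 1 themselves argue against a general bias between the male and female libraries.

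On the membrane, a probe could bind related repeats and narrow the difference, or a strong signal could saturate. The known-sex standards and validation on separate adults would expose either, and having three candidates gives you alternatives. Variation in fin-clip yield and membrane retention is handled by the loading probe, while the abundance of the targets suits the small clips that juveniles provide. Because the signal comes from genomic DNA, it does not depend on sexual maturity. Frequent sex reversal or a common W lacking these repeats should have appeared as discordant adults, and you are applying the probes within the same colony.

Given the results you describe, there is no reason to expect any of the other thirty to separate the sexes better. Order the top three as intended.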